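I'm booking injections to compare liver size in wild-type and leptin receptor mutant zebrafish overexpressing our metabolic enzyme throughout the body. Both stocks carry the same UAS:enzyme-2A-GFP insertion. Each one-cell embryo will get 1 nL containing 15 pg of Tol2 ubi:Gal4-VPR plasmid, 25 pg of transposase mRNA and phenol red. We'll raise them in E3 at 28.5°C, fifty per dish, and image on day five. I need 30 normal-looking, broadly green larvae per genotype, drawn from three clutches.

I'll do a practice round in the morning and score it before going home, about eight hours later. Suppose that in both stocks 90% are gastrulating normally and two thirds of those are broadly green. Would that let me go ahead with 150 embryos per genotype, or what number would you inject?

On those figures, 150 embryos give us 135 gastrulating normally and 90 that are broadly green. We need 30, so a third of those must still be normal and broadly green on day five. Does an eight-hour score tell us that?

It catches most needle and volume damage, and phenol red and 25 pg of transposase mRNA are routine. Fifty per dish in clean E3 is ordinary husbandry. Leptin receptor mutants are generally viable, and any embryos lacking the UAS insertion are already counted in our green fraction. The 15 pg of plasmid is also modest simply as DNA, although some early green will come from unintegrated copies and may turn patchy.

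What the plasmid makes is harder to dismiss. Gal4-VPR switches on our enzyme, but its very strong activation domains also bind general transcription machinery and can divert it from the embryo's own genes. With ubi, we keep making it in every tissue that inherits it. At eight hours, zygotic transcription has run for only about five hours and no organs have formed, so normal gastrulation says little about later oedema, malformation or death. The broadly green embryos are also likely to carry the most activator, so losses could fall hardest on the very ones we want. Sustained enzyme expression could add late harm too, perhaps unequally between genotypes.

We therefore can't treat green and healthy as independent, or borrow a usual survival rate. Heavy loss is only a risk, but if it happens, extra embryos at the same dose might not rescue us. Finding out costs little, because we'll already have the practice fish.

I'm confident the evening score cannot justify 150, and much less sure of the true yield. I would provisionally book 300 per genotype, 100 from each clutch, which needs only one in six early positives to remain usable. Before those injections, let's raise the practice embryos to day five and count the normal, broadly green larvae, including a group given about 5 pg of plasmid so that we have a dose to turn to if 15 pg falls short.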